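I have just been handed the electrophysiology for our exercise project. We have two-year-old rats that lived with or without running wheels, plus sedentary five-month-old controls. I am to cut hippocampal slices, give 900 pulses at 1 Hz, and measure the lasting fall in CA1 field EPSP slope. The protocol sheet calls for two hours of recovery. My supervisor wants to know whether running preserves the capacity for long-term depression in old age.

I need to establish that there is a deficit to prevent. This depression becomes available only gradually after cutting, and old slices lag behind. Even with matched rests, I could see an age gap that would close by itself, and an exercise benefit that was merely faster recovery. I will log each dissection and deliver trains 5–7 hours later, spreading times evenly across groups. That window is untested for our runners, so I will first plot depression against hours since dissection and make sure all three groups have reached a plateau.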